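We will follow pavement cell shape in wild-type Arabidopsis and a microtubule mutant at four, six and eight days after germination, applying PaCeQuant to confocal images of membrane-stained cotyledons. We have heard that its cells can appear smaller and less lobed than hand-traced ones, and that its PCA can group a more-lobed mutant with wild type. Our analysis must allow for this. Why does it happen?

Both effects occur, although strong lobing losses remain detectable. The program might omit or cut up large, deeply lobed cells, or the methods might just select and draw cells differently while PCA obscures a small shift. Disagreement alone cannot rank their accuracy.

At any age where the genotypes overlap, a blinded analyst will trace every in-focus cell touching each image's diagonal. We will test circularity (4π × area / perimeter²) and solidity (area / convex hull area) separately, declaring lobing unchanged only where confidence intervals across plants exclude a biologically relevant difference.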